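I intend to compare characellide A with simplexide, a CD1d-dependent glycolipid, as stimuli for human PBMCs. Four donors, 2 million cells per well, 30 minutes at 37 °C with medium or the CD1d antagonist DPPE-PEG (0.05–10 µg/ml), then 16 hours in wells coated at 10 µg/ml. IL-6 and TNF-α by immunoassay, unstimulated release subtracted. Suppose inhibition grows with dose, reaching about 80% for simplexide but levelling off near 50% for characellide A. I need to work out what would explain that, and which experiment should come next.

Let's first ask whether DPPE-PEG simply suppresses the cells. Subtracting unstimulated release would not correct that. However, general damage should affect both stimuli similarly and worsen with dose. We instead see different inhibition and a plateau at only a few micromolar of a usually well-tolerated lipid, so toxicity is unlikely to explain the pattern.

The coatings also differ in molar amount, solubility and perhaps CD1d affinity, so equal masses need not be equally easy to block. But insufficient competition should leave inhibition still climbing at the top dose. A real plateau favours a component that the antagonist cannot reach.

Our best reading is that characellide A acts partly through CD1d and partly through another route, although the contributions need not be additive. Its lipopeptide structure makes TLR2 a candidate, with trace endotoxin acting through TLR4 an alternative.

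Next we should test both glycolipids with a blocking anti-CD1d antibody and its isotype control, alone and combined with TLR2 or TLR4 blockade. Including Pam3CSK4 and LPS, with and without DPPE-PEG, checks the blockers and general suppression. We expect anti-CD1d to reproduce the partial inhibition, and whichever addition removes the remainder identifies the second route.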